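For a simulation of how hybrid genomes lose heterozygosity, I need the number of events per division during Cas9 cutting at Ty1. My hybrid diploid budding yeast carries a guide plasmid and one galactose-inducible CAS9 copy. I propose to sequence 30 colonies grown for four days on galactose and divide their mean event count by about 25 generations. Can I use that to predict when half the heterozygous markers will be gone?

Dividing by colony generations is customary, but it assumes that cutting continues throughout growth. In your type of hybrid, days on galactose kill nearly all cells, and most survivors have lost CAS9, leaving their exposure unknown. They average about three alterations, much as after a few hours. Your divisor would be arbitrary, and the predicted halfway point would inherit the error.

Measure the input with a pulse, which most cells survive. Use liquid 2% galactose for 2 or 4 hours, then plate on glucose. Collect uninduced clones grown with the guide as well. You can isolate derivatives lacking the guide plasmid before sequencing both groups.

Count regions that have lost one parent's version, and subtract uninduced events per clone from pulsed events per clone. This approximates a rate per division if everything arose in one division, with residual Cas9 a possible source of overestimation.

Do not project that rate across days of induction, since survivors do not keep accumulating changes that way. Drop the halfway prediction and simulate a single pulse using your measured counts and tract lengths.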